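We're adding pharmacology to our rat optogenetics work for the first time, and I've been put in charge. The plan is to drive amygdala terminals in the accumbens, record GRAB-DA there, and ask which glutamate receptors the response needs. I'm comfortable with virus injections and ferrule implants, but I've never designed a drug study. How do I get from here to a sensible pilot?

I'd start by infusing an AMPA receptor antagonist at the recording site, since AMPA receptors are the likeliest requirement and systemic drugs would act throughout the circuit.

1. Prepare about six rats, plus two opsin-free controls, once the drugs and infusions are on your animal protocol. Use ChrimsonR in the basolateral amygdala and GRAB-DA in the accumbens, with a combined fiber and cannula that puts the injector within about 0.5 mm of the fiber tip. Allow six to eight weeks for terminal expression.
2. Establish a stable response. Try 635 nm, 5 to 10 mW, and 5 ms pulses at 20 Hz for one second, once a minute. Adjust to roughly half the maximum response, and habituate the rats with mock infusions.
3. Start with NBQX disodium salt, which is water soluble, at about 0.5 µg in 0.5 µl of aCSF. Infuse over two minutes and leave the injector in for another two to limit backflow.
4. Record 15 minutes of baseline and 45 minutes after infusion. Give each rat drug and vehicle in counterbalanced order, at least 48 hours apart.
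5. Then test D-AP5 at about 1 µg for NMDA receptors, followed by both drugs together. Keep to about five infusions per site to limit damage.
6. Compare drug with vehicle within each rat, using the evoked peak as a percentage of baseline in a window chosen beforehand, such as 10 to 25 minutes. Confirm placements afterward.

Run two rats first, looking for little change with vehicle, a clear drop with NBQX, and recovery by the next session. Watch a small air bubble move along the tubing during each infusion, because a blocked injector looks just like an ineffective drug.

If the response survives both antagonists despite good delivery, try a higher dose, then consider metabotropic receptors or antidromic recruitment of other pathways. Slices are the better choice if you need to screen many drugs at known concentrations.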